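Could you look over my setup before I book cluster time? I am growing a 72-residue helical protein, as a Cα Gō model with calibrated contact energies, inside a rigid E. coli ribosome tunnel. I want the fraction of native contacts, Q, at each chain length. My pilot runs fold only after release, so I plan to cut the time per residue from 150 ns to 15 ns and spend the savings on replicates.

A chain in the tunnel has to diffuse outward to make room for each new residue. If residues arrive sooner than that, the chain appears to pile up and gain contacts. Your shortcut could therefore raise Q artificially, even though folding waits for release.

First, time how long released chains take to escape in your pilot runs. An interval far below that time is suspect, but this is only a rough guide.

The deciding check is to run 30 to 50 independent trajectories at each of 15 and 150 ns per residue, and plot mean Q against length with standard errors. If the curves agree throughout, use 15 ns. If the faster curve lies higher, drop it and compare 150 ns with 1,500 ns. Keep the shortest interval that matches one ten times longer.

The evidence for this effect is thin, and crowding is an inferred explanation, so I cannot predict your threshold. You can probe the explanation by checking whether the faster runs hold more residues inside the tunnel at equal length.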